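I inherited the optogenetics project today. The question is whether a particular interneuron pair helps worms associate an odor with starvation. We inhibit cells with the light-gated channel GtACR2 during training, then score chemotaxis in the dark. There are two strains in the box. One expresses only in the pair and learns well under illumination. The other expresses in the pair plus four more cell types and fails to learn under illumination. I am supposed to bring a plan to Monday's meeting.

I'm tempted to believe the cleaner strain, but other cells could be covering for the pair, whichever channel does the silencing. I'll keep the broad strain and knock down GtACR2 in just that pair, using sense and antisense RNA from a second promoter. If learning returns under light, the pair contributes despite the narrow strain's normal behavior. I need dark and no-retinal controls, plus a reporter knockdown to check for spread. Recovery would suggest redundancy, though I still couldn't exclude weak inhibition in the narrow strain.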